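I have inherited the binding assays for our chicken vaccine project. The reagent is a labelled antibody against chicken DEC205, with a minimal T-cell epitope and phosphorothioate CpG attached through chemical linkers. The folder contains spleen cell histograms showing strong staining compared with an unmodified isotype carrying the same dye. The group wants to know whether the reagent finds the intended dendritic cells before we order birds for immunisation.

Most people would first stain for DEC205 and assume that the conjugate goes wherever the receptor is. That could overstate selectivity, because a minimal peptide can bind dendritic cells by itself, even on ice, and CpG adds another route. Our isotype carries neither, so it would miss both.

My most important job is therefore to make an isotype with similar cargo loading. I will compare it with the full conjugate and cargo-free antibody on receptor-high and receptor-low cells.

Next I will titrate each reagent over roughly 0.3–120 nM and choose a subsaturating dose. Coupling can raise the concentration needed for saturation, so 30 nM is only a starting guess.

Fifteen minutes before the conjugate, separate tubes will receive 100 µg/ml unlabelled antibody, 15 µM free unbiotinylated peptide or 5 µM non-stimulatory phosphorothioate oligonucleotide. I also need combinations, since binding through CpG could hide binding through the peptide.

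From each subset's median fluorescence, I will calculate the fraction blocked as (unblocked − blocked)/(unblocked − background). These fractions need not total one. On versions carrying peptide alone, peptide binding would show up as free peptide removing most isotype staining but only part of the targeted staining.

If I see that, I will ask for a longer peptide or, better, a genetic fusion with the whole antigen. Receptor blockade should then abolish staining, and the matched isotype should sit near background. I must repeat this check after attaching CpG, which can bring off-target binding back.

Finally, we should measure both uptake and T-cell priming in birds against the matched isotype conjugate, because binding does not reliably predict function.

The evidence for peptide binding is mostly qualitative and concerns one epitope in mice, with no identified binding partner. I need to measure each shift in chicken cells before believing that it applies here.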